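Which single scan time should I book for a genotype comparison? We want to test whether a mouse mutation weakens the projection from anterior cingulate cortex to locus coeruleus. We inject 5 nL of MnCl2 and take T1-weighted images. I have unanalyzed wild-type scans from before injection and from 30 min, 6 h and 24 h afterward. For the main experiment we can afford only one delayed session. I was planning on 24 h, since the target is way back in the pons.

Manganese moves along axons at roughly 5 mm/h, so it can cross an 8 mm pathway in under two hours, while a nanoliter deposit is nearly gone by the next day. Your delayed scans therefore reflect supply minus clearance. Expect the locus coeruleus to enhance by 6 h and fade by 24 h. The nearer globus pallidus and substantia nigra can keep gaining, possibly because the striatum passes manganese on to them. At 24 h, both genotypes could look faint in your target, hiding a real difference.

Provisionally book 6 h, and confirm that choice with your existing scans. Align and normalize them, place bilateral regions about 0.3 mm wide, and calculate 100 × (S(t)/S(30 min) − 1) from mean intensity S. Compare the delayed times in a mixed model with animal as a random effect. Verify that the source faded, and inspect the neighboring fourth ventricle for spillover.

The evidence for this timing is limited. Pilot the mutants too, because slower transport could resemble a weaker projection.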